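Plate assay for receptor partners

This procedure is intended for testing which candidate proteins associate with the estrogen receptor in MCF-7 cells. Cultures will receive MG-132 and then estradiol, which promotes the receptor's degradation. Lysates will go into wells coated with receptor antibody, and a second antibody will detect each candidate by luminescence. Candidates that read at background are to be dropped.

Protecting the receptor in every culture is customary, but can mislead. In sterol-treated SV-589 fibroblasts, the proteasome inhibitor MG-132 preserves HMG CoA reductase and boosts co-precipitated Insig-1 while cutting co-precipitated UBIAD1. A candidate responding similarly here could be wrongly dropped.

1. Stimulate equal cultures with and without MG-132 to isolate its effect.
2. Harvest together after binding begins, while receptor remains to capture.
3. Measure both proteins in lysates and wells, subtracting control-IgG background.
4. Compare raw candidate signals, because extra receptor depresses ratios.
5. Wherever MG-132 repeatedly lowers recovery, omit it and retest negatives. Otherwise, keep it.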